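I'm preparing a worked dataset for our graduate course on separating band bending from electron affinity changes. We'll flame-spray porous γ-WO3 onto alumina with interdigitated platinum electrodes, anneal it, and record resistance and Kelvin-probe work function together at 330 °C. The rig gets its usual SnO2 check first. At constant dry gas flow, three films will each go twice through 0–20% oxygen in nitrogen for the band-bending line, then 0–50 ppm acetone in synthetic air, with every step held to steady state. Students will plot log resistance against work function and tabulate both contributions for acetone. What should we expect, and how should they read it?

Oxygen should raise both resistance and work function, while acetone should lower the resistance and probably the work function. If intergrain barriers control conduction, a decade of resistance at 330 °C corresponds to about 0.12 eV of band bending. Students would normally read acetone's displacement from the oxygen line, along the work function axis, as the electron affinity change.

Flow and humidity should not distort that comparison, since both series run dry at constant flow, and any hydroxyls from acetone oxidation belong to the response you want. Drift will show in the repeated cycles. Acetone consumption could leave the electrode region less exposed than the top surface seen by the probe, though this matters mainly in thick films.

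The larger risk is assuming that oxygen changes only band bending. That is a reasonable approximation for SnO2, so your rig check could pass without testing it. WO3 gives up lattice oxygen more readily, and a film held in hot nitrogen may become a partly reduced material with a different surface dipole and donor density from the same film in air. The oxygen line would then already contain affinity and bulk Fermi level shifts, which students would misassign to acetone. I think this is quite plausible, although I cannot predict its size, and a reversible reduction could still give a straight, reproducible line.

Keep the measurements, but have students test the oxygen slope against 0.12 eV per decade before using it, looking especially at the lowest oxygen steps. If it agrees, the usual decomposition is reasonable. Agreement only counts, however, if there is a real line to fit. Students should first plot resistance and work function separately against oxygen, requiring both to rise reversibly and log resistance to be linear in work function. A dipole opposing the band bending could curve or even reverse the relation, and such a series should be shown unfitted.

What would then tell them how much band bending a decade of resistance represents? Nothing else in this experiment measures it, and 0.12 eV is only the ideal value. If the true figure were 0.15 eV, using the ideal one would invent a 30 meV affinity decrease for every decade that resistance fell.

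Without a valid oxygen reference, have them plot acetone separately and report its own slope if it is straight. Even that would not prove constant affinity, since a dipole change proportional to band bending hides within the slope. Their table should give both contributions as ranges over plausible slopes and state that these measurements do not fix the split.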